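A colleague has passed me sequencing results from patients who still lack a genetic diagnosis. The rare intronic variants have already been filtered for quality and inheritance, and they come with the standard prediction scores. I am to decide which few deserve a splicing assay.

A quick SpliceAI shortlist would wrongly dismiss some branchpoint variants, since damaging ones can score zero and escape even a lenient cutoff. I will compare every variant with experimental and predicted branchpoint maps, keeping substitutions and deletions that touch a branchpoint or its two upstream bases. Whole-motif deletions and branchpoint or −2 changes will lead that list. I will also flag any acceptor dinucleotide created between a branchpoint and its natural acceptor. Both classes get their own assay slots beside the high scorers, and I will not reorder the combined list by SpliceAI.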